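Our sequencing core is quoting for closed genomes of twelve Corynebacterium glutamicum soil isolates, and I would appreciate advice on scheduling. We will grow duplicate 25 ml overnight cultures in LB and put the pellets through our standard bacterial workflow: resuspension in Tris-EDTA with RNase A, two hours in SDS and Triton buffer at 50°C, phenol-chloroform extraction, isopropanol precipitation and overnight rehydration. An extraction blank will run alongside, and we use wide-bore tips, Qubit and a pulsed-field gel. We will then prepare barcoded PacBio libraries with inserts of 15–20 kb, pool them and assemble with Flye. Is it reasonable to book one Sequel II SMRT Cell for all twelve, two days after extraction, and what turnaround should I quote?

One SMRT Cell should be plenty. Twelve genomes of about 3.3 Mb total 40 Mb, so even a modest 15 Gb of HiFi reads gives over 350-fold average coverage, enough to absorb very uneven pooling. Your inserts will span the roughly 5–6 kb rRNA operons, and a GC content near 54% poses no difficulty. An isolate with a long duplication might resist closure, but most should assemble well in Flye.

The booking is more likely to be upset by lysis. C. glutamicum has thick peptidoglycan linked to arabinogalactan and a mycolic acid layer, and your workflow contains nothing that digests the wall. I would expect SDS and Triton at 50°C to leave most cells intact, to be discarded during phenol extraction. Growth in LB should be adequate: a pellet of a few times 10¹⁰ cells contains on the order of 100 µg of DNA. However, you want a few micrograms per isolate before shearing and size selection, so recovery of around 1% would be marginal, and that fraction could be enriched for degraded DNA from dead cells. I cannot predict the exact yield, but duplicates would share the problem, and Qubit and the gel would reveal it only when there was no time to regrow.

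Wide-bore tips and overnight rehydration should preserve whatever long DNA you release. Even so, two days would have to cover rehydration, a pulsed-field run and library preparation, which alone takes a day or two.

I would add a wall digestion before the detergent, using 20 mg/ml lysozyme in your Tris-EDTA for two hours at 37°C, and try it on two isolates first. Once they give at least 5 µg, mostly above 40 kb, extract all twelve and book the single cell for about a week later. Quote four weeks from receipt of viable cultures, allowing one each for the trial, extraction and libraries, sequencing, and assembly.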